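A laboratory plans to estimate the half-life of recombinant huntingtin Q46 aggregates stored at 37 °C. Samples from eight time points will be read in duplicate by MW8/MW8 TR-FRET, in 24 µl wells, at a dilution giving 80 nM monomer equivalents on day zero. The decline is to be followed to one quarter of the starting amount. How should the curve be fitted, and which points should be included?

A decay fit depends on its lowest points being real measurements. Once a falling quantity passes the detection limit, readings merge with background whatever the sample does next. Assays without a wash can reach that point early, probably because free label remains and, in proximity formats, only closely spaced antibody pairs give signal.

This series would reach the limit after about one half-life. Its intended endpoint, 20 nM, would be unreadable. Entering the late points as zero would exaggerate the decay, while fitting their background could suggest a stable residue.

The concentration must therefore change before any model is chosen. With MW8 as donor and acceptor, TR-FRET has a window of about two log units beginning near 40 nM. Picomolar limits apply only to the washed electrochemiluminescence version. Start at 500 nM, so that the endpoint is 125 nM, about three times the limit. Use 4 ng MW8-terbium and 40 ng MW8-d2 per 24 µl well. Run a twofold standard series from a few micromolar to about 20 nM, convert readings to concentrations, and fit the points within its proportional region.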